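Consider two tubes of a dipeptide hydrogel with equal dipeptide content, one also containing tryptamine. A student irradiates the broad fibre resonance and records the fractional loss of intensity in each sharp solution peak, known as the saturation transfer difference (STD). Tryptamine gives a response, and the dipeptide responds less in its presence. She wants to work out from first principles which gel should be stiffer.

Molecules acquire saturation in fibres and carry it into solution. Roughly, therefore,

STD ∝ saturated molecules released/dissolved molecules.

Dissolution enlarges the denominator, while tighter binding shrinks the numerator. Both lower STD. Because fibres lack a fixed number of sites, tryptamine can join without displacing anything, and either gel could be stiffer.

Measure the denominator in both tubes by fully relaxed proton NMR against a coaxial standard, giving solid fraction = 1 − dissolved/total. Then seek broad tryptamine peaks in wet-gel carbon-13 cross-polarisation magic angle spinning spectra. Those peaks plus more solid dipeptide suggest co-assembly and possible stiffening, which rheology must confirm.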